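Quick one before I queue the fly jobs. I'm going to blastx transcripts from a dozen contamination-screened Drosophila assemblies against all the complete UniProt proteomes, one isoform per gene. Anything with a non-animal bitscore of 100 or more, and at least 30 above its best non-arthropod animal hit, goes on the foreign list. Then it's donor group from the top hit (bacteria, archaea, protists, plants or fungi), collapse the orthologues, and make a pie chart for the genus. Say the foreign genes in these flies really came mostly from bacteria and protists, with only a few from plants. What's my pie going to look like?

Let's follow a transferred gene from donor to pie. It enters a fly ancestor, diverges and ends up in an assembly. Contamination screening removes most microbial passengers, so we are mainly scoring resident genes. At the bitscore filter, we lose short or heavily diverged transfers and those with strong animal homologues. That shrinks the list, but it would have to be heavily biased against both main donor groups to overturn the ranking.

Next we assign a donor, and here the gene could land in the wrong slice, because the top hit needn't be its closest relative. Protists are thinly sampled, so some of their genes will match a fungus, plant or bacterium best. But our bins are very broad, and picking the wrong bacterial genus or phylum still gives us bacteria. To make plants dominant, we would need a large share of genes to cross groups in the same direction, whereas scattered errors are much likelier. Finally, collapsing orthologues stops one old transfer from being counted a dozen times.

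So we should get a pie dominated by bacteria and protists, with a small plant slice. Protists may be somewhat undercounted and the minor slices slightly inflated. Queue the jobs, and label the slices as best-hit donor groups.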